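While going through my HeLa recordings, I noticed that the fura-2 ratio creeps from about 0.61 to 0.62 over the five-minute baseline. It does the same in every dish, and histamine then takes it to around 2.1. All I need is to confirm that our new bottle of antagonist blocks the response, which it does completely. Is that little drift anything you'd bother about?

No, I wouldn't bother about it. A drift of 0.01 is less than 1% of your histamine response of about 1.5 ratio units, so it can't affect whether you see a complete block. A small creep that is the same in every dish usually reflects slight bleaching, dye leakage or temperature settling.

Use the last 30 to 60 seconds before histamine as your baseline, note the lot number and concentration alongside a control and a blocked trace, and put the new bottle into use.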